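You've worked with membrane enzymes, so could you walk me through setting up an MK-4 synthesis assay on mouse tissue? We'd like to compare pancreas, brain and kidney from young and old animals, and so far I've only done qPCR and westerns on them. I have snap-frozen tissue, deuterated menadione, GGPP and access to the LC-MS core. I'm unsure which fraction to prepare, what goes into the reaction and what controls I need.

I'd use crude total membranes, since UBIAD1 sits in both ER and Golgi. Homogenise 50 to 100 mg tissue in cold 250 mM sucrose, 20 mM Tris pH 7.5 and protease inhibitors, adding soybean trypsin inhibitor because pancreas digests itself quickly. Clear at 1,000 g for 10 minutes, pellet at 100,000 g for an hour and resuspend.

Start with 100 µg protein in 200 µL of 100 mM Tris pH 8.5, 1 mM DTT, 1 µM labelled menadione and 2 µM GGPP. Leave out the customary magnesium at first, since it can suppress MK-4 formation by human UBIAD1 in microsomes. Preparations differ and mouse tissue may benefit from some, so on pooled membranes test 0, 0.1, 1 and 5 mM magnesium chloride, and compare pH 7 with 8.5. Sample at 15, 30, 60 and 120 minutes at 37 °C to find the linear range. If activity is weak, try 1 mM NADPH to help reduce the menadione.

Working in dim light, stop with two volumes of ethanol containing internal standard, extract with hexane, dry and redissolve in methanol. Menadione-d8 yields MK-4-d7, a common internal standard, so ask the core for a different one.

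Include boiled, zero-time, no-menadione and no-GGPP controls, with UBIAD1-overexpressing membranes as a positive. Endogenous donor may give some product without added GGPP.

Run both ages together, matched for freezer time, and report pmol/mg/hour alongside your UBIAD1 westerns.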